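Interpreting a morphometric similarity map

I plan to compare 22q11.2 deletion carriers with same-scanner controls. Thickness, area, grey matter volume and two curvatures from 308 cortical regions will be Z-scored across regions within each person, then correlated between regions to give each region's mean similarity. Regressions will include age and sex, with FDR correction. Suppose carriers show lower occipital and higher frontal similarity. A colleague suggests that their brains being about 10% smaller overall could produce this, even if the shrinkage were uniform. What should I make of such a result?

Let's shrink a brain uniformly and follow the numbers. If volume falls by 10%, thickness falls by about 3.5% and area by about 7%, while each curvature measure changes by its own constant factor or stays the same. For each feature, we have multiplied all 308 values by one number. Their mean and standard deviation are multiplied by that number too, so the within-person Z-scores are unchanged. We then get exactly the same correlations and the same similarity map. This holds even if each feature shrinks by a different percentage.

For size to matter, we need something that varies between regions. Smaller brains aren't perfect miniatures, since association cortex tends to scale more steeply than sensory cortex, and that would survive Z-scoring. But we would be dealing only with regional departures from a 7% change in area, roughly a few percent, against much larger differences between regions in the features themselves. That could contribute a little, though it is unlikely to be the whole explanation, and it is a different claim from uniform shrinkage. We can gauge it by regressing similarity on total brain volume in the controls and comparing the map predicted for a 10% reduction with the observed one.

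So we should read the result as a regional difference in cortical organisation: in carriers, occipital profiles are less like the rest of the cortex and frontal profiles more like it. Uniform shrinkage cannot produce that. Examining the five standardised features will show us which ones drive it.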